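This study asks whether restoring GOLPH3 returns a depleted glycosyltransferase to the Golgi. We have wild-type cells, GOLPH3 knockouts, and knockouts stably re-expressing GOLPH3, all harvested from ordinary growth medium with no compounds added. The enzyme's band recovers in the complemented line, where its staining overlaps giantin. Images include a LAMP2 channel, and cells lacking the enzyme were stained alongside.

**Planned analysis.** Golgi staining of a rescued protein can mislead when the rescue comes from prolonged bafilomycin A1, which apparently holds cargo there by blocking exit. Our rescue is genetic and the cultures received no drug, so the images can be read directly.

We will subtract background measured in enzyme-null cells, divide Golgi and lysosomal intensity separately by whole-cell intensity, and compare the three lines across independent cultures. Recovery of both abundance and the wild-type distribution will be reported as restored Golgi localization. This question requires no lysosome isolation.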